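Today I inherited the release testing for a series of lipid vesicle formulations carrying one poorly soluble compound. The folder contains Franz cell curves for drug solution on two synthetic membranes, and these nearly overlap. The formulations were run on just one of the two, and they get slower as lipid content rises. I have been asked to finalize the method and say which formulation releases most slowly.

What would I see if vesicles were sticking to that membrane? I could see exactly this, with fast solution and progressively slower formulations. Neither the overlapping controls nor the distance between solution and vesicles settles anything.

So I need the whole series on both materials, and the top lipid level matters most. I'll match pore sizes, soak the membranes in receptor medium, and book about six cells per pairing for eight hours. The solution control must share the formulations' solvent and drug concentration.

From sampling-corrected release per area versus root time, I'll record the slope as rate and the squared horizontal intercept as lag. I must save the used discs, snip them up, sonicate them in ethanol for 15 minutes and measure what they held.

Then I'll see whether the between-membrane rate ratio stays constant across the series, allowing for its confidence intervals. Drift or a reshuffled order implicates a membrane. One that is slow, late and retentive goes out. I have no universal threshold, and the quicker one could be leaking vesicles, so I'll request a receptor lipid assay too.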